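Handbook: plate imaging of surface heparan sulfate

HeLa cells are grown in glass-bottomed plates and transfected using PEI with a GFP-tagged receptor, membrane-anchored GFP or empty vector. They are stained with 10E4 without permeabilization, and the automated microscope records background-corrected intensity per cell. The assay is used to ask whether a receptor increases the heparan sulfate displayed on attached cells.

Surface staining after PEI reflects what remains following reagent-driven proteoglycan uptake. A receptor that limits this uptake can outshine equally dosed controls without raising resting levels.

1. Image untreated wells at identical settings to establish normal brightness.
2. Duplicate every transfection with Lipofectamine, because changing reagents exposes the interaction.
3. Rely on those wells only if their vector control matches untreated cells, since lipids can also engage proteoglycans.
4. Score a gain when the receptor exceeds controls and untreated wells with both reagents. Brightness restored toward normal only under PEI suggests protection.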